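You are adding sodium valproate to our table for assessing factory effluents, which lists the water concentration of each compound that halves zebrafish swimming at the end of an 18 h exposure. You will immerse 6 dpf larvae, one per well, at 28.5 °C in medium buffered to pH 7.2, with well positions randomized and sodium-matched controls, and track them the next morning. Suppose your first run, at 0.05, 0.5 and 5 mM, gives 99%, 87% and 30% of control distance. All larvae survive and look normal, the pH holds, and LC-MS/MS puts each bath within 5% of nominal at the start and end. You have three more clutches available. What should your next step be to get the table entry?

Your first run brackets the value you need, with swimming at 87% of control at 0.5 mM and 30% at 5 mM. Interpolating on a logarithmic scale puts the halfway point near 2.2 mM. That is a useful guide, but it comes from one run across a tenfold gap, where the curve could be steep or shallow.

Before filling that gap, consider whether anything other than valproate could have slowed the treated larvae. Sodium is matched, and any remaining osmotic difference at these concentrations should be small. Valproate is a weak acid whose uptake depends on pH, but the pH held. Randomized positions guard against edge and lighting effects, and controls tracked the same morning share the larvae's age and daily rhythm. The bath measurements leave little room for evaporation, breakdown or loss to plastic.

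The millimolar concentrations might tempt you to measure how much enters the larvae. That would help explain potency, but your table lists water concentrations for judging effluents, so limited uptake is already properly reflected in the number. Similarly, reduced swimming could reflect sedation or subtler toxicity, yet the entry does not claim a mechanism. Survival and normal appearance make it unlikely that you are simply tracking dying or deformed fish.

What remains is the shape of the curve and its variation between families, and your three clutches can supply both.

I would go straight to the definitive series under the same conditions, testing 0.5, 1, 1.5, 2.2, 3.3, 5 and 8 mM with sodium-matched controls in every clutch, using about twelve larvae per group. Express distance relative to each clutch's own controls, fit each curve, and read off the concentration giving 50% of control distance. Enter the geometric mean of the three values with its confidence interval, labelled as sodium valproate at pH 7.2 after 18 hours. Keep scoring survival and appearance, since 8 mM exceeds what you have tried. I am confident this will give a usable entry, and I expect, with less certainty, that it will fall between 1.5 and 3.5 mM.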